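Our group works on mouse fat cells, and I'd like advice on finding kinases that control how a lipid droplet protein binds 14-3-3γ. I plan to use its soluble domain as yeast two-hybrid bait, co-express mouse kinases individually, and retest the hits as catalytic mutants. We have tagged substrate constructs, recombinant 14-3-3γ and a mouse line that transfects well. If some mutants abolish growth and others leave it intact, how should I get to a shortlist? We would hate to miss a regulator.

Keep both groups, and treat the hits whose mutants still grow as undecided until you have compared active and dead kinase in mammalian cells.

Growth with a mutant tells you only that the reporter can run without normal activity. Dead human PAK5 supports the yeast interaction of estrogen receptor α with 14-3-3β, yet only active PAK5 increases receptor phosphorylation and pull-down when overexpressed in HEK293 cells. The likely explanation is that the kinase holds the partners together in yeast without catalysis. The pattern is known for those human proteins, and whether it carries over to your mouse pair is something to check. Here is a workable sequence.

1. Repeat the yeast assays and retain every reproducible hit.

2. Test the kinases for binding to 14-3-3γ. Begin with those that show no detectable binding and need activity for growth. They also require mammalian confirmation, and the others keep their place in the queue.

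3. For each candidate, express the tagged substrate in your mouse line under three conditions: with active kinase, with dead kinase and with no added kinase.

4. Confirm that the two kinase forms are present at matched levels, so that a difference in amount is not mistaken for an effect of activity.

5. Immunoprecipitate the substrate. Divide its phosphoprotein stain signal by its total protein stain signal, and compare that ratio across conditions.

6. Separately, incubate each lysate with immobilized recombinant 14-3-3γ and compare how much substrate comes down. Do this even if the stain is unchanged, since an overall stain can miss a change at one site.

If a kinase gives growth when dead but more pull-down when active, the yeast control has missed an activity-dependent effect. Add it to your shortlist of candidates, with any rise in phosphorylation recorded alongside.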